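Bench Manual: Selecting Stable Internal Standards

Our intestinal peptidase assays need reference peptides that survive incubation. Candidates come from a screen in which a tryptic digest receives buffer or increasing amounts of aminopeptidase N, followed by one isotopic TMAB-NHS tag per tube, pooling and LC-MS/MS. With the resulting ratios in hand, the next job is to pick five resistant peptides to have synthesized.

Each ratio reflects both digestion and labeling, during which impurities particular to each tag can iodinate Tyr and His or cyanylate Cys. Losses in the control can therefore make a cleaved peptide appear stable.

1. Look for Tyr/His additions of 125.897 and 251.793 Da and Cys additions of 24.995 Da, which reveal these reactions.

2. By default, reject all candidates containing these residues, however steady they look. Their unmodified peaks can be depleted without visible side products.

3. Choose five remaining peptides that stay level across doses and tag reassignments, because true resistance is independent of the label.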